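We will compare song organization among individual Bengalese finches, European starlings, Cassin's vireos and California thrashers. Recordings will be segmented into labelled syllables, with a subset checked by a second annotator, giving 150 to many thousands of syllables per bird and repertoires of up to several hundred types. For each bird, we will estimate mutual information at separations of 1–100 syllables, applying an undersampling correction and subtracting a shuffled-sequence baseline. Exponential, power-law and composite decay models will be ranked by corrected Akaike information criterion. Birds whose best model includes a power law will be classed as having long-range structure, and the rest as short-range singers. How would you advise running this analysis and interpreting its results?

Let's start with what we can actually detect in each bird. A power-law tail is a faint signal at long separations, and we see it only while it stands above the noise in our estimate. With 100 syllable types, we have 10,000 possible pairs at each separation. A 150-syllable recording supplies at most 149 observations, and only 50 at separation 100. The correction and shuffle reduce bias, but they can't recover information we never sampled.

Now we draw the same true curve for two birds. With abundant song, we see a steep drop followed by a shallow tail. With little song, we see the drop followed by noise, so the composite model can't earn its extra parameters and the exponential tends to win. Could that change our classifications? Our sample sizes span well over tenfold, and the smallest are hopelessly sparse, so we should expect it to. Because repertoire size also affects detection, we could even manufacture a species difference.

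We should therefore calibrate before classifying. We take the best-recorded birds of each species that show a tail, cut their recordings into contiguous stretches matching the smaller samples, and rerun everything. We also simulate Markov and long-range sequences at each bird's sample and repertoire size, which tells us how often we miss a real tail or invent one. Then we plot the AICc advantage of the power-law models against syllable count and compare birds at matched detection power.

As planned, our split would probably reflect recording effort to a large degree, with sparsely recorded birds mislabelled as short-range singers. We should report three outcomes: long-range structure detected, no tail despite adequate power, and undetermined. Only the second supports calling a bird short-range, and birds with a few hundred syllables will mostly be undetermined until we record more.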